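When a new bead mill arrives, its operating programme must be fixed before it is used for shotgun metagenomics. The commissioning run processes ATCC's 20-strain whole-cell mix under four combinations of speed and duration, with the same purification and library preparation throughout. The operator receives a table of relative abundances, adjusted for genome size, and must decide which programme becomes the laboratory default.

1. Run an independent supplier's cell mock alongside, duplicating both at every setting. One product cannot reveal its own quirks.
2. Compare each genus with its expected abundance, looking for errors common to all programmes. ATCC's mix can yield severalfold excess Bacillus despite adequate extraction.
3. When one mock is badly and similarly distorted throughout and the other is recovered, document the first and choose using the second. Adjusting milling to fit an anomalous product's label could bias real specimens.
4. Check the excess by qPCR, because the evidence is sparse and comes from amplicons.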